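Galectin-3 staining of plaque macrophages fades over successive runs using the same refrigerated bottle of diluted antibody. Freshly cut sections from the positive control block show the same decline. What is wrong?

The diluted antibody is most likely losing activity in storage. At working concentration, antibody adsorbs to the container and is vulnerable to denaturation and microbial growth, especially without carrier protein or preservative. The decline in freshly cut controls argues strongly against section ageing.

To confirm this, stain adjacent control sections in one run using the old bottle, a fresh dilution from the concentrate, and diluent alone. Keep retrieval and development times identical, and include a reliable unrelated antibody that uses the same detection system.

- If the fresh dilution restores staining, discard the old bottle. Topping it up or incubating longer will leave you with an unknown, drifting concentration.
- If both dilutions and the unrelated antibody are weak, suspect a shared reagent. For peroxidase staining, replace the DAB and peroxide first, then the secondary or polymer. Also make fresh retrieval buffer and check its pH and the temperature reached.
- If both dilutions are weak but the unrelated antibody works, the concentrate has probably deteriorated too. Try an untouched aliquot or a new vial, titrating at half, usual and double your normal concentration.

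From now on, dilute only what you need on the day. Store the concentrate as the datasheet directs, using single-use aliquots of at least 10 microlitres if it can be frozen, and avoid frost-free freezers. If you need a standing working solution, use a commercial stabilising diluent, or buffer with 1% BSA and 0.05% sodium azide, and replace it weekly until you have shown that it lasts longer. Keep azide out of HRP conjugates because it inhibits the enzyme.

The faded runs will underestimate galectin-3-positive area, so restain spare sections for anything you intend to quantify, ideally together or with experimental groups balanced across runs. If you want total macrophage content, include CD68, because even good galectin-3 staining misses some macrophages, especially in advanced plaques. Keep an image of a good early control at fixed camera settings, and compare each new control against it to catch drift early.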